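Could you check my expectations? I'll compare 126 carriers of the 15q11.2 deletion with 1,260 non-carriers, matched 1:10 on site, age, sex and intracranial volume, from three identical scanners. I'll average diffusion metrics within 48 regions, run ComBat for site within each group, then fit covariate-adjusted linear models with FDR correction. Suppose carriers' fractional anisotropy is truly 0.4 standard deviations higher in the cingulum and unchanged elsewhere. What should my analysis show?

I start with the tissue: a carrier's cingulum reflects long-standing development, so its structure will not fade during the wait or the scan. The person can move, though. If carriers moved substantially more, anisotropy could be biased across many tracts, but nothing here suggests that, and motion estimates can check it.

The step I pause over is running ComBat separately in each group. Could that erase the difference? ComBat aligns sites to the pooled mean of the data it receives, so carriers keep their overall mean and non-carriers keep theirs. Those targets would carry different scanner contributions if the groups had different site proportions, but 1:10 matching on site makes the proportions identical. Additive scanner offsets therefore cancel. Site corrections are noisier with roughly 42 carriers per scanner, but that should barely move the overall contrast. A joint run with carrier status protected is a reasonable alternative and should agree closely.

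For sensitivity, I get a standard error of about 0.093 standard deviations from the square root of 1/126 plus 1/1,260. A 0.4 difference gives an expected test statistic near 4.3. Even a Bonferroni threshold across 48 regions is only about 3.3, so power is roughly 85% per affected region, and somewhat better with FDR if several cingulum labels share the effect. Correcting across all diffusion metrics together would lower it somewhat.

I expect your analysis to show higher cingulum fractional anisotropy in carriers, around 0.4 standard deviations with a 95% interval of roughly ±0.18, probably surviving FDR. Other regions should scatter around zero, with an occasional false positive possible.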